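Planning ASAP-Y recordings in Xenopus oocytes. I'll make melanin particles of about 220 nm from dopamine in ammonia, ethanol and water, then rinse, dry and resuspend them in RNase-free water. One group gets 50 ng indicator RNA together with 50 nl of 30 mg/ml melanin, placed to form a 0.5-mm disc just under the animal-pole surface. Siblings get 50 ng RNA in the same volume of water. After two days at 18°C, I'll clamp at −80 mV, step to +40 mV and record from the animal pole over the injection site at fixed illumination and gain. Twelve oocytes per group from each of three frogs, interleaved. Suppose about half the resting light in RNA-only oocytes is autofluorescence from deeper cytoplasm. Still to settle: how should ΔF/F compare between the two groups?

Your RNA first spends minutes beside the particles in the tube and needle, so I would consider whether it sticks and goes untranslated. Each injection contains 1.5 µg of melanin for 50 ng of RNA. However, both are negatively charged in plain water, which discourages binding. Some adsorption could follow in cytoplasm, but abundant proteins will compete for the surface. To erase the benefit, expression would have to fall proportionally as much as the background does, which seems unlikely.

The oocyte experiences an ordinary injection volume, with ammonia, ethanol and free dopamine largely removed by rinsing and drying. Over two days it heals and delivers indicator to its membrane. Particles of 220 nm should move little through the yolk-packed cytoplasm, and at roughly 0.8 mg/cm² the disc could spread somewhat and remain strongly absorbing. During the voltage step, light reaches membrane ASAP-Y before meeting the melanin, whereas deep autofluorescence is attenuated both going in and coming out. The indicator is therefore largely spared.

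You should see a larger magnitude of ΔF/F with melanin, approaching twofold, with the same sign and a broadly similar absolute ΔF. Removing all the deep background would halve resting F, while removing 80% would give about a 1.7-fold gain. Keep the collection field within the disc, since uncovered cytoplasm will reduce the improvement.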